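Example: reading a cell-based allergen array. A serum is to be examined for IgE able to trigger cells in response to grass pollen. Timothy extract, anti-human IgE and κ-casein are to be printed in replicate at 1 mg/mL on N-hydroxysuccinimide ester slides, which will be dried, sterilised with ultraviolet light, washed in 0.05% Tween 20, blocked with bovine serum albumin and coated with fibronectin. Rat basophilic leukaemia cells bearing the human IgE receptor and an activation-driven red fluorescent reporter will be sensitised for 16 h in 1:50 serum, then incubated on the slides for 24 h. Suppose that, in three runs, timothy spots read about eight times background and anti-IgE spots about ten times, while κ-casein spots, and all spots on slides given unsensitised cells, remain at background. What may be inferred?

The first alternative I would consider is that timothy extract switches on the reporter without IgE, since crude pollen extracts can contain proteases, endotoxin and other active substances. To explain your result, that would have to supply most of an eightfold signal. Yet the same spots leave unsensitised cells at background, which also excludes meaningful autofluorescence from the extract. Serum exposure alone is not enough either, because sensitised cells stay quiet on κ-casein and the surrounding surface.

You might also wonder whether more cells simply settle on the timothy spots. The fibronectin coating provides attachment across the slide, and the reporter depends on activation. Resting cells would have to accumulate severalfold, only after sensitisation and not on the control protein, which is unlikely.

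Drying, ultraviolet light and covalent coupling could damage epitopes, but that would tend to lose responses. The timothy and anti-IgE spots evidently retain enough activity. It matters only for interpreting κ-casein, whose negative result does not independently show that the printed protein is intact, and so cannot exclude milk sensitisation.

You can infer that the serum contains IgE that binds components of timothy extract and can be cross-linked by them to activate cells through the human IgE receptor. The anti-IgE response confirms that the cells were loaded with IgE and able to signal, while no functional response to κ-casein was detected. This is evidence of functional grass pollen sensitisation. The eight-to-ten comparison does not give the fraction of IgE that is timothy-specific, and whether the donor has clinical allergy depends on their symptoms.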